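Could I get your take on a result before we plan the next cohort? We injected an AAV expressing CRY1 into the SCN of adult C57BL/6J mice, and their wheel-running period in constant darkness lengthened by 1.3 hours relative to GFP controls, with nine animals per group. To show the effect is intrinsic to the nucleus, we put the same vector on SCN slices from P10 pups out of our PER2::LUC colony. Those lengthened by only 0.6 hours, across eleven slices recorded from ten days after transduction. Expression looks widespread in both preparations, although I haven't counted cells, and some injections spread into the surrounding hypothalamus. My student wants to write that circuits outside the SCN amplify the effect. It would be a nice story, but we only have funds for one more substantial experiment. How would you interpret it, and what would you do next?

Your data support CRY1 lengthening period within the SCN, but I wouldn't claim amplification yet. First test the treatment by preparation interaction, since 1.3 and 0.6 hours may not differ convincingly. If they do, I'd consider three simpler explanations.

1. Effective dose may differ. Injection and surface application can reach different cells at different copy numbers, and expression may still be rising at ten days. Count transduced cells in the core and shell of your existing tissue, and see whether slice period keeps lengthening in later cycles.

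2. The clocks differ. You are comparing adults with pups, and wild-type PER2 with a fusion protein. The PER2::LUC allele can itself lengthen behavioural period, and SCN carrying it may respond less to added CRY1, perhaps enough to explain much of your gap. PER2 binds CRY1, so the fusion could alter their interaction, but the cause is uncertain and the difference needs checking with your vector.

3. Spread may contribute. Compare well-confined injections with leaky ones, though nine animals will give only a hint. CRY1 acting outside the SCN would also be a different claim from circuits amplifying an SCN effect.

I'd spend the money measuring behaviour and slices from the same animals. Inject adult PER2::LUC littermates of one zygosity with CRY1 or GFP, using a smaller volume to limit spread. About twelve per group allows for misses, but check that against your variance, assuming an effect nearer 0.6 than 1.3 hours. Wait three weeks, record two weeks in constant darkness, then cut slices at a matched circadian time and record for six or seven days. Fix them afterwards to score transduction blind, with exclusion criteria set beforehand. Each comparison then shares age, genotype and viral dose. If funds stretch, inject wild-type littermates with the same virus batches for wheel running only.

If lengthening relative to GFP matches in behaviour and slices, you don't need amplification. Both near 1.3 hours would implicate age or delivery, while both near 0.6 would suggest genotype or the smaller injection. A larger effect in the wild-type littermates would point to genotype. If the gap between behaviour and slices persists with confined injections, your student has a reasonable case, although slicing also disrupts the SCN's own network and removes feedback from wheel running.

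For now, I'd write that CRY1 lengthens period in wild-type mice and in isolated PER2::LUC SCN, and report both confidence intervals.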